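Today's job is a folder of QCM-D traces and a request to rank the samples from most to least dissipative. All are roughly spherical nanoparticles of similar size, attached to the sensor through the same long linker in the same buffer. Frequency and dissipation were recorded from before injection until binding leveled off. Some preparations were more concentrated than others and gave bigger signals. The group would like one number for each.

These signals arise as particles accumulate a little above an oscillating surface. Each arrival adds about the same frequency shift, but neighbors alter the flow around one another, so each adds progressively less dissipation. Overall, ΔD goes approximately as coverage^0.85.

My instinct would be to use ΔD/|Δf|, but that varies as |Δf|^−0.15 and would flatter the poor binders. It has no reachable low-coverage plateau either. Linear extrapolation belongs with particles adsorbed directly on the surface.

What I need is the prefactor in ΔD = a|Δf|^0.85. Using one overtone and normalization, I will set both signals to zero immediately before binding, discard the noisy beginning, and bin the remainder evenly in ln |Δf|. Free log-log fits will tell me whether 0.85, or another shared exponent, is suitable. Averaging ln ΔD − 0.85 ln |Δf| then gives ln a.

Before ranking, I want ΔD/|Δf|^0.85 to look flat and a to hold over a common window. Unequal exponents would force me to rank by ΔD at matched |Δf|. My table must state exponent, units and range.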